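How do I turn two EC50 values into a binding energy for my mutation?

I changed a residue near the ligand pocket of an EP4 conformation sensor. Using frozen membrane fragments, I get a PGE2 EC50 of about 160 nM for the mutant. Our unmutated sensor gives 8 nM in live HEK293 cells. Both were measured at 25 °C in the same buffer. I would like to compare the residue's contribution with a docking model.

A quick calculation would assign about 1.8 kcal/mol to a residue that may contribute nothing. Prostanoid receptors often lose affinity when cells are disrupted, even when the buffer matches and the sensor has no amplification. An EC50 10 to 30 times higher is plausible in membranes, which could account for your entire 20-fold difference.

You need both constructs in the same preparation.

1. Make fragments containing the unmutated sensor exactly as you did for the mutant. Plan for an EC50 of roughly 80 to 240 nM.
2. If you can spare a sample, add 80 nM PGE2 followed by a saturating dose. With f as the first response divided by the maximum, EC50 = 80 nM × (1 − f)/f for a Hill slope of one. A 30-fold shift gives f = 0.25.
3. Run eight half-log concentrations from 2.4 nM to 8 µM, adjusted for that estimate. Extend the mutant's range if necessary and if solubility permits.
4. Measure both constructs in intact cells alongside the fragments. Make sure that all four curves saturate before you normalize them.
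5. Examine the unprocessed baselines and amplitudes. A sensor that is already active in fragments may barely respond at any dose.
6. To test whether disruption changed affinity, fit exponentials to agonist washout or compare antagonist Schild plots between preparations. Faster washout or weaker antagonism supports a loss.
7. Calculate ΔΔG = RT ln(mutant EC50/unmutated EC50) within each preparation, using RT = 0.592 kcal/mol. Call it an apparent value, since a mutation can also alter activation, and state the preparation.

Please don't simply divide your mutant value by an assumed factor. The evidence for the loss comes from one laboratory's HEK293-derived cells, results elsewhere are mixed, and it is not a rule for all GPCRs. Use the factor to choose doses, then check the real shift with your unmutated sensor.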